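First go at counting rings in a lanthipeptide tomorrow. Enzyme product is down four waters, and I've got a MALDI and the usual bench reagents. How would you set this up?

Count the free cysteines with N-ethylmaleimide (NEM). Cyclization doesn't change the mass, but cysteines in rings can't be alkylated, so total cysteines minus NEM adducts gives the number of thioethers.

Run the product and unmodified precursor side by side, each with and without NEM:

- Prepare 20 µL of 20 to 50 µM peptide in 50 mM phosphate, pH 6.5. Desalt first if it contains DTT or mercaptoethanol.
- Add 1 mM neutralized TCEP for 30 minutes at room temperature, so disulfides aren't counted as rings.
- Add fresh NEM to 10 mM and leave for 30 minutes.
- Acidify with TFA, desalt on a C18 tip and spot with CHCA, or sinapinic acid above about 5 kDa.

Each free cysteine adds 125 Da. With four cysteines, for example, no shift means four thioethers and +125 means three. The precursor must label completely for that count to hold. If it doesn't, repeat in 4 M guanidinium chloride. A ladder in the product alone suggests partial cyclization, although peak heights are only a rough guide to proportions.

Extra peaks 18 Da above an adduct are hydrolyzed NEM. More adducts than cysteines means amine labeling, so shorten the reaction. Iodoacetamide is a good alternative: use 10 mM at pH 8 for 45 minutes in the dark and count 57 Da additions.

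As a cross-check, treat a separate aliquot with 50 mM mercaptoethanol at pH 8.5 and 37 °C for two hours. Each remaining Dha or Dhb can add 78 Da. Dhb in a linear stretch may need overnight or fail to label, while one inside a labionin ring can react much faster. For ordinary lanthionines and methyllanthionines, rings plus these adducts should total four. A shortfall could mean unreacted Dhb or, with a class III enzyme, labionin, which uses one cysteine and two dehydrated residues to make two rings.

If the leader makes the peaks too broad, remove it with a protease that spares the core. Save some untreated product for MS/MS, since gaps in the fragment series will help locate the rings.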